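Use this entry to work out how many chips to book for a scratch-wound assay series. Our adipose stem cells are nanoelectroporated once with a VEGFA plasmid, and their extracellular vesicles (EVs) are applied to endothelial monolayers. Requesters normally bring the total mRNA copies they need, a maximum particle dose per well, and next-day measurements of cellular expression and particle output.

Fix the collection period before counting chips, because copies do not accumulate at a steady rate.

1. Run a pilot, saving and replacing the medium at 4-hour intervals from the pulse to hour 32. EV mRNA may be highest by hour 8, just when cellular mRNA peaks.
2. Assay each small-EV fraction for particles, N, and DNase-treated transcript copies, M. Both are needed because release peaks later, around hour 12, and cargo falls while expression and secretion remain high.
3. Sum from time zero, stopping when N keeps accumulating but M barely does. Expect a cutoff near 16 hours, but trust your pilot, since that figure comes from one cell type and device.
4. Multiply ΣM/ΣN by the particle limit to check that a well can receive enough copies. If it cannot, try an 8–12-hour cutoff, which admits fewer poorly loaded particles.
5. Divide the required copies by ΣM per chip and round up. Cover any shortfall with extra chips, because longer collection mostly dilutes the batch.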